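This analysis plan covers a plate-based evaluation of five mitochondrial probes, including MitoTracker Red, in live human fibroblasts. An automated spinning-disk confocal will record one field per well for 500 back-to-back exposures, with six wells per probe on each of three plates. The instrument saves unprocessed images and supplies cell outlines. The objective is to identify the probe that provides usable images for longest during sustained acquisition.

The primary outcome will be signal retained within mitochondria. Sustained excitation can injure these organelles and release probe into the endoplasmic reticulum (ER), where it remains fluorescent. Intensity within the supplied outlines may therefore overstate performance, rise at first, or misorder the probes. Subtracting background cannot correct this.

1. Illumination will be matched, and loading concentrations will be adjusted to give similar initial cellular brightness. Frames will not be rescaled.
2. Each cell will keep one outline and an adjacent cell-free reference area.
3. Mitochondria will be segmented anew in every exposure, using light smoothing and a recomputed Otsu threshold for all probes. Static masks miss movement, while static thresholds exclude dimming pixels and underestimate loss.
4. Masks will be reviewed at the beginning, midpoint and end. Traces will be truncated where ER enters or faint mitochondria disappear, unless an independent mitochondrial marker can supply the mask.
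5. Unfiltered images will provide mean values for mitochondria (M), the cell (C), background (B) and cytoplasm beyond a slightly expanded mask (O).
6. Retention at exposure n will be [M(n) − B(n)]/[M(1) − B(1)], always presented with its whole-cell counterpart. Exposures to 20% loss and final retention will be summarized by well, since differences may emerge late.
7. Off-target signal will be scored as (O − B)/(M − B). An increasing score, initial brightening, or cell retention above mitochondrial retention will prompt line profiles in fibroblasts expressing an ER marker.
8. Swelling will be scored as exposures until mitochondrial full width at half maximum reaches 125% of baseline. Confocal resolution may conceal modest widening, so an unchanged width will not exclude damage.

Because the segmentation and off-target score lack formal validation, rankings will be recalculated with modestly higher and lower thresholds. Retention will be interpreted as usable signal, reflecting bleaching, leakage and dilution by swelling together. Any claim about photochemical bleaching alone will require immobilized probe.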